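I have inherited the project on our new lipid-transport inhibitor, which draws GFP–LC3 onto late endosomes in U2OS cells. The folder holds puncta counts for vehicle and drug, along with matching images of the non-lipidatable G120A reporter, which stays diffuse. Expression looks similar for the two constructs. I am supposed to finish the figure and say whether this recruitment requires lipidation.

What else is in those G120A cells? Their own LC3, untagged and free to be lipidated. If endosomes prefer that form, the mutant could look diffuse despite being able to bind. Competition is only a hypothesis, and I don't know how often drugs behave this way, but further replicates would all share the ambiguity.

So I need cells that cannot lipidate any LC3. I'll get an ATG5 knockout with its parent and confirm that LC3-II is missing even after chloroquine. Each reporter goes separately into each line, followed by vehicle, drug or two hours of starvation. Only normal GFP–LC3 in the parent should respond to starvation. I'll subtract each combination's own vehicle count, since p62 aggregates can raise the knockout baseline.

If the drug recruits both reporters in the knockout, lipidation is dispensable, whatever the old images suggest. If only the normal reporter in the parent responds, and the knockout still forms those endosomes, a requirement is supported. I'll check any knockout puncta with an endosomal marker and blot for saponin-resistant endogenous LC3-I.

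For now, my legend says only that G120A was not recruited in cells containing lipidated LC3.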